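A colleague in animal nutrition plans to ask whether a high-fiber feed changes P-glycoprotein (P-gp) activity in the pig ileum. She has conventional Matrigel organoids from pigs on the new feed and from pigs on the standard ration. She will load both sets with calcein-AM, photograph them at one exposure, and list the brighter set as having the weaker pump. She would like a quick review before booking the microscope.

A quick ranking could put the diets in the wrong order. Calcein brightness depends on esterase cleavage as well as efflux, and these organoids usually pump inward, into their own lumen. In mice given human gut microbes, colon organoids look brighter than germ-free ones even though the colon tissue has more P-gp. That mismatch isn't established for pig ileum or diet, but she cannot assume her comparison is safe. She should take the photographs, report any brightness difference, say that it cannot separate hydrolysis from efflux, and list the P-gp difference as unknown.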